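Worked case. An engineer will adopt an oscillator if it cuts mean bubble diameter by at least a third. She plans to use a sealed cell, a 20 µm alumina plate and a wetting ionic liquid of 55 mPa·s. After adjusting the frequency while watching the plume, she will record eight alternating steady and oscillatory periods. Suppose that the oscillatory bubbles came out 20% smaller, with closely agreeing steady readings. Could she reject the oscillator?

Begin by tracing what the reference has been exposed to. In this design, the treatment is applied during setup and again between controls. If its influence persists, the comparison measures only the part that disappears on switching off. The controls can still agree beautifully, because all are affected alike.

Frequency adjustment exposes the plate before the first recording, and alternation renews the exposure. Call the mean diameters before, during and after oscillation S, O and P. She wants 1 − O/S, but would obtain 1 − O/P. If P were 0.7 of S, her apparent 20% would correspond to a true reduction of 1 − (0.8 × 0.7), or 44%. She could be rejecting a device that meets her requirement.

In viscous, wetting liquids, P is about 25–45% below S, probably because reverse pulses wet and narrow the pores. The change lasts half an hour or possibly until drying, and varies too much to correct by calculation.

She should drain, clean and dry the cell and plate, and tune only with the cell isolated. She should then record every stabilized steady baseline, over a period as long as the oscillatory block, before oscillating at matched mean outlet flow. The decision should rest on 1 − O/S, provided that S − O clearly exceeds the extrapolated baseline drift.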